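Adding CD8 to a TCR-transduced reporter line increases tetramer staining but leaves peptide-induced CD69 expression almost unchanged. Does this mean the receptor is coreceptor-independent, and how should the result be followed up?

Not on that evidence alone. Brighter tetramer staining suggests that CD8 helps binding, but CD69 saturates easily, so a contribution to signalling can be invisible at a high peptide dose or after overnight culture, which gives a less sensitive line time to catch up. The receptor evidently can signal without added CD8 under your conditions. Whether it is equally sensitive without it is the question to test.

Compare the two lines across a peptide titration, from 10 µM to 1 pM, using the same presenting cells. Read at about four hours, checking with a short time course that CD69 is still rising then. Match surface TCR first, since higher expression could itself explain the brighter tetramer staining, and confirm that the starting line is CD8-negative. Record percentage positive and median fluorescence, then compare EC50 and maximum response over three experiments. A leftward shift with CD8 means the coreceptor improves sensitivity, even if the plateaus match. An anti-CD3 titration, read at the same early time, checks that the lines are otherwise equally responsive.

If the curves overlap, check which CD8 you added. CD8 alpha alone forms homodimers that support signalling much less effectively than the alpha beta heterodimer, so express both chains and stain for beta. A known CD8-dependent TCR in the same background is the best control, because it shows whether your reporter can reveal CD8 help at all.

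To confirm the result, use presenting cells carrying the HLA class I D227K/T228A mutant, which abolishes CD8 binding, alongside wild-type HLA at matched expression. The equivalent mutant tetramer tests the binding contribution. A blocking CD8 antibody is quicker, but clones differ and some enhance binding, so validate it with the dependent TCR.

Finally, test targets that process the antigen naturally, where low peptide density often exposes a need for CD8, and add a more demanding readout such as IL-2. If responses remain equivalent while the control TCR shifts, it is reasonable to call the receptor functionally CD8-independent in this system. For therapeutic work, confirm that in transduced primary CD4 and CD8 T cells, and check cross-reactivity with CD8 present, since it can strengthen weak off-target responses.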